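A bacterial geneticist would naturally assume that a sensor kinase mutant with normal reporter output has a healthy enzyme. Yet a remnant of activity can drive the whole response. Measuring the purified protein's rate of self-phosphorylation uncovers the damage.

Likewise, mice with a conditional receptor deletion can perform tasks normally although many neurons in the relevant region lack receptor currents, possibly because the rest suffice. Recording single cells reveals the loss. Both outputs can be sustained by much less than the full machinery.

**Exercise**

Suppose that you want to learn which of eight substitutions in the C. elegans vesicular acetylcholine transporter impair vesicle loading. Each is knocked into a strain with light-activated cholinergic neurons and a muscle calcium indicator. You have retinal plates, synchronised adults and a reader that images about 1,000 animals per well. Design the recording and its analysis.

**Solution**

Loading is being inferred from an event several steps later, which may not need all of it. The transporter matches the kinase or receptor, and the calcium peak matches the reporter or task. Ranking peaks would therefore clear important residues. Severe loading defects can leave the peak unchanged, probably through increased muscle excitability, so do not count on an enlarged peak either.

Unlike the other cases, this one can be exposed with the same readout, because loading mutants tire sooner under continuous drive. After a baseline, keep the blue light on for two minutes. Remove its fluorescence offset, normalise each trace to its peak, and subtract the normalised wild-type trace. Across at least three independent replicates, look for negative values after about 20–25 seconds. Flag variants by that earlier decline, whatever their peak height.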